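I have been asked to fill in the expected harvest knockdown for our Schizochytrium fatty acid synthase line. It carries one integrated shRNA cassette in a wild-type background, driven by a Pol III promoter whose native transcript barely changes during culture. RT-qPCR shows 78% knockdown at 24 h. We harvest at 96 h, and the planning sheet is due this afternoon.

Nobody added an RNA-dependent RNA polymerase (RdRP), and this host lacks its own. That missing amplification may explain why its shRNA silencing fades even with a steady promoter, so copying 78% across would be optimistic. Adding RdRP recovers roughly 20% at 96 h, which I will borrow as my discount. Subtracting 20 points gives 58%, while dividing by 1.2 gives 65%. I will enter “about 58–65%, estimated” and check our plans against losses of 5–35 points. The size is only indirectly supported, so I will request harvest RNA from three independent transformants.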